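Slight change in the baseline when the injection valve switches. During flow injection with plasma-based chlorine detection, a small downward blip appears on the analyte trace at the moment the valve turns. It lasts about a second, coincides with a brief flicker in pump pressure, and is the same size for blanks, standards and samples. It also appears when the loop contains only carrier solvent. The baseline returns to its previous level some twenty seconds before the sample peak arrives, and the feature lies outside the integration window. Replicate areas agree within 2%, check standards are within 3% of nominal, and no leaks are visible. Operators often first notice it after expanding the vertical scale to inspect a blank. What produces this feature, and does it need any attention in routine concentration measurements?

This is a normal valve switching transient, and it needs no correction. As the rotor moves between load and inject, it briefly blocks the flow. The pump pressure flickers, delivery to the nebulizer falters, and the chlorine background dips until flow resumes. The signal changes almost immediately because a pressure disturbance travels through the line far faster than the sample does.

Your observations already confirm this. The blip appears with only carrier in the loop and is the same size for every solution, so it comes from the valve movement. The baseline recovers twenty seconds before the peak, and your 2% precision and 3% check standard agreement show that the measurements are performing well.

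For routine work, just keep both the integration window and the region used to estimate the baseline or noise clear of the blip. A sentence in the operating procedure, with an expanded blank trace, will reassure the next operator who notices it and provide a reference for comparison.

It would only deserve attention if it became noticeably larger or longer, or came with leaks or worsening precision. In that case, check that the valve turns fully and promptly, then inspect the rotor seal. As things stand, carry on measuring.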